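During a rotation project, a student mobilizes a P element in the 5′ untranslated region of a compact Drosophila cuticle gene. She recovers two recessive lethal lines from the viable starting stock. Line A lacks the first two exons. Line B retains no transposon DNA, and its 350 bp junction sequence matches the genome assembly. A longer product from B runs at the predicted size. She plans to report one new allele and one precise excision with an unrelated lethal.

**Question 1. Do her data justify that description of line B?**

They do not. A chromosome can be intact where the element left and still have an indel of just a few bases 1–2 kb along the gene. Her junction read would never reach it, and her longer product would migrate normally. She risks throwing away a second allele. She should record that the element is absent and the site intact, with the flanks not yet sequenced and the lethality unexplained. For A, whose deletion offers an explanation, breakpoint sequencing and rescue should suffice.

**Question 2. How should she search for a lesion in B?**

She must read the whole gene and its surroundings against the chromosome she started with. First, she collects homozygous embryos, recognized by their lack of fluorescence in a stock carrying a GFP balancer. Next, she amplifies overlapping pieces covering no less than 2 kb on either side, extended to take in all of the transcript and promoter. A compact gene needs about 5 kb.

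She sequences every piece from B, the parental insertion stock and the background strain, plus the corresponding region of A. These comparisons remove polymorphisms that would look like mutations against the assembly. Anything found only in B, including a single non-coding base, is a candidate to confirm by repeating the PCR independently.

**Question 3. What would connect the lethality to this gene, and what would remain uncertain?**

She should cross B to a deficiency uncovering the region, to A and to mutants of adjacent genes. Noncomplementation with both the deficiency and A implicates the locus. In that case, unchanged sequence calls for a broader search for regulatory mutations. Viability over the deficiency favors an outside cause.

She should then attempt transgenic rescue and assay transcripts from the gene and its neighbors, remembering that small lesions can leave levels normal. Rescue identifies the gene but does not establish that a given indel kills. Because known examples are few, she cannot assume how common distant lesions are or how far away they can lie.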